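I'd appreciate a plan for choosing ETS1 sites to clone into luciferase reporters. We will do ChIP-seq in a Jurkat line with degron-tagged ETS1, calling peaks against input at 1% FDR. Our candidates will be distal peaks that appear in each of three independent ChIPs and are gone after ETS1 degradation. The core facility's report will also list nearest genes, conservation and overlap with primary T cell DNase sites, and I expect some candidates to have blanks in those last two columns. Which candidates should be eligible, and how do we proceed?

All of them should be eligible. A missing DNase overlap is a concern when a distal ETS1 peak rests only on its significance in a shallow, pooled experiment. Such peaks largely fail ChIP-qPCR, and there you would compare score-matched distal peaks inside and outside the map before deciding whether to filter.

Your candidates will have reproduced in independent ChIPs and disappeared when ETS1 was removed. That is direct evidence of binding in your own cells, and a peak with that support stays whatever a map from other cells shows. You can go ahead in the ordinary way.

1. Call peaks separately for each of the three ChIPs against input, at your planned FDR, with your normal quality checks.
2. Take the peaks shared by all three, and select the distal ones using a distance from transcription start sites that you fix in advance.
3. Confirm degradation by western blot, and apply your criterion that the peak is lost in the treated cells. Avoid scaling those libraries by reads in peaks, since that can hide a global loss of signal.
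4. Carry the core's columns along as descriptions. A blank under DNase overlap is no reason to drop or demote a candidate.
5. Rank the candidates by what matters to your question, such as proximity to genes of interest, and take as many as you can clone.
6. Amplify a few hundred base pairs centered on each summit, and insert the fragment into a luciferase vector with a minimal promoter.
7. Transfect the tagged line in independent replicates, including the vector without an insert, a known active enhancer, and a cotransfected Renilla control.
8. Divide firefly signal by Renilla signal, and express the result relative to the vector without an insert. Measure each construct with and without the degrader to see whether its activity depends on ETS1.

Draw your constructs from the full set of reproducible peaks that are lost on degradation, and order the cloning primers as soon as the ranking is done.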